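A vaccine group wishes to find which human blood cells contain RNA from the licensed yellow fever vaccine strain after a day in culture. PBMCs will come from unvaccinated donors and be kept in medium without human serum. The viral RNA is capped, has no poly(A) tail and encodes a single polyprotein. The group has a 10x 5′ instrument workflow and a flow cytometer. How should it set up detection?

Donor antibodies might be expected to distort uptake, but the medium contains no human serum to supply them.

The more consequential decision concerns a target that falls outside the stated scope of a capture method. Stated scope is an unreliable guide to what gets excluded. Binding may happen in unintended places, and whatever is collected that way remains invisible until the analysis is told to count it.

In this case, the group might dismiss oligo-dT and spend weeks on specific primers. There is reason to check first. LCMV and Pichinde vector RNAs also lack tails, yet the unmodified 5′ kit detects them in roughly a third of cultured monocytes a day after exposure, once their sequences are in the reference. The explanation may be internal priming. Since the mechanism is unsettled and yellow fever virus is unrelated, neither success nor that fraction can be assumed here.

The first step should therefore be a pilot with one exposed culture and one mock. Use the supplied primer and collect at least 30,000 reads per cell. Where an arenavirus study would append NP, GP, L, Z and the transgene, add the vaccine strain's whole genome to the human reference as one annotated gene. Stain a parallel aliquot for viral antigen. If the standard kit is adequate, the mock should be negative, and viral counts should exceed the empty-droplet background in the cell types that stain. The group can then proceed unchanged, turning to custom primers only if counts stay poor despite clear staining.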